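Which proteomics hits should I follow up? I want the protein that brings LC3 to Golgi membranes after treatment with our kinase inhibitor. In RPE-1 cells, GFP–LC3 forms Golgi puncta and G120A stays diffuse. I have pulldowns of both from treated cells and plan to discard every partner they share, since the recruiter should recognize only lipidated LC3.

Keep the shared partners for now, because your filter could discard the recruiter. G120A can stay diffuse in ordinary cells yet be recruited when lipidation is abolished, possibly because native lipidated LC3 outcompetes it. Whether inhibitors do this is unknown.

First express each reporter separately in parental cells and ATG5 knockouts confirmed to lack LC3-II. Count Golgi puncta, subtracting each combination's vehicle baseline. If both reporters respond in knockouts, shared partners remain candidates. Prioritize lipidation-specific hits if only normal LC3 in parental cells responds and the target membranes persist in knockouts.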